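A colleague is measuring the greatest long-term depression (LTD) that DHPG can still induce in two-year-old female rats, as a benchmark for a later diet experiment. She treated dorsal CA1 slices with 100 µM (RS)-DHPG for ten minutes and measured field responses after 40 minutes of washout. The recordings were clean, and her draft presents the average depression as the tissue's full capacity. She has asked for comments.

Almost anyone would start at 100 µM, but in young adult rats it produces only about half-maximal LTD, so her benchmark may be far too low. She should test 1 mM and check it against 3 mM in separate slices. Adding vehicle, 10, 30, 100 and 300 µM allows a Hill fit with a free slope. This guidance rests on limited evidence from young males, so "full capacity" requires her own well-constrained plateau, with the top two concentrations agreeing. She should also verify that fibre volleys remain stable and that mGlu1 and mGlu5 antagonists together prevent the depression.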